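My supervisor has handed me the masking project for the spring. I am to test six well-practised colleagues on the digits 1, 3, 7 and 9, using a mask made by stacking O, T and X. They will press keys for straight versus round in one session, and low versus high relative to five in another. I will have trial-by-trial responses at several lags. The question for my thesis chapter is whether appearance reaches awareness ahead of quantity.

I can't just subtract the averages. This mask makes 1 and 7 more error-prone, and shape, where they share a key, usually wins. Perhaps people press "straight" whenever they see nothing. That is likely, but shape could also need less evidence.

So I need detection too, half of it blanks. Seven onset lags over 8 to 100 ms, with 100 trials per task each, means about three hours per colleague.

I'll fit individual hits and false alarms, taking the chance of seeing as s = 1−exp(−(lag/α)^β) and accuracy as s + (1−s)g. Each digit keeps its α across tasks, blanks get another, and β is shared. One guessing rate per task gives g, the chance of guessing that item correctly. Then I'll refit with α belonging to tasks instead of digits.

Is this sure to settle things? No. The digit model fits better for these stimuli, but it can't rule out an extra task effect. If its AICc is over 10 lower, I'll write that the gap needn't imply different processing. Otherwise I'll leave the gap unexplained.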